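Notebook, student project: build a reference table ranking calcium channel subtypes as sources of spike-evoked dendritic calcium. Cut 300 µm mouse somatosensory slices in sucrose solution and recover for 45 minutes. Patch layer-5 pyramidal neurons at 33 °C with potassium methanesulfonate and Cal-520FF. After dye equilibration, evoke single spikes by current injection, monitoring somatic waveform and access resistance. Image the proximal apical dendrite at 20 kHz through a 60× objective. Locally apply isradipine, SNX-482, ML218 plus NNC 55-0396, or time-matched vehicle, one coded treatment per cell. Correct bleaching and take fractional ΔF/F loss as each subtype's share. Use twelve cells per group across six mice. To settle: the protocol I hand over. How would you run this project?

The table assumes that fluorescence lost after a drug equals the calcium its target normally admits. The optical side seems sound. Low-affinity Cal-520FF should respond nearly linearly to one spike, equilibration limits loading drift, and bleaching correction with time-matched vehicle covers rundown. One treatment per cell avoids carryover.

The weaker link is between blocking a channel and losing only its calcium. Entering calcium also opens potassium channels that help repolarize the dendrite. Removing one source can therefore broaden the local spike and increase entry through the others, hiding some of the loss or even enlarging the signal, though results on this effect differ between labs. SNX-482 adds a direct problem, because it inhibits Kv4 potassium channels as well as R-type calcium channels. Kv4 restrains backpropagating spikes, so an important R-type contribution could look small. Would my somatic recording catch this? Not reliably, since a locally treated dendrite can change its waveform while the soma looks normal. Vehicle would not reveal it either.

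The drugs also leave N-type and P/Q-type channels untested. That is acceptable for a limited comparison, but I cannot assign them the remainder, because these interacting effects need not sum to one. Adding their blockers would not solve that.

I would keep the preparation and imaging, and hand over the protocol with two changes. First, the table would report the signed, vehicle-corrected change caused by each named treatment, without calling it a subtype's share. Second, I would add voltage imaging at the same dendritic site in a subset of cells for each drug, allowing a tentative ranking only among treatments that leave local spike height and width unchanged. I am fairly confident that reading the losses as shares risks a misleading order, particularly for R-type channels, though I cannot say how large the distortion would be this close to the soma.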